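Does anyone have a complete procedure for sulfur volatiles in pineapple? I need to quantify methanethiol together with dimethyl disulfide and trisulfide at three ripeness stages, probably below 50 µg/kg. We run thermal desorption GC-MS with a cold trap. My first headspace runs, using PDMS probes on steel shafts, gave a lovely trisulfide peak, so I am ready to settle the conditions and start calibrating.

That lovely peak may not mean good recovery. Probes with steel cores may boost trisulfide while missing methanethiol altogether, and switching to a carbon blend need not rescue the thiol. Oxidation on the metal is suspected but not established.

Your most useful change is to sample with a thin-film SPME device and a glass-jacketed PDMS stir bar together. The film's area and the bar's capacity generally beat either alone, and one bar is enough.

1. Bake both in nitrogen at 230 °C, for one hour initially and three hours before reuse.
2. Weigh 3 g of pineapple into a 20 mL vial, add internal standard, and seal with both devices hanging above the pulp, always at the same height.
3. Incubate for 150 minutes at 40 °C. Running cooler can cost recovery and precision. Don't stir, which might limit oxidation, though that is untested.
4. Put both in a single tube and desorb splitless at 50 mL/min. Start with 1.5 minutes at 30 °C, ramp at 100 °C/min, and finish with five minutes at 240 °C.
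5. Collect on Tenax TA at −10 °C, then heat the trap to 240 °C for five minutes, injecting splitless onto a 60 m wax column. There may be room to optimize these desorption settings.

The evidence is limited and not every lab sees the same thing, so check your own film and detector. Spike pulp with roughly 10 µg/kg of methanethiol and no other analyte. Look for the thiol and for any polysulfide increase, which would suggest conversion. Also compare extractions of 60 to 180 minutes, stopping once gains end or scatter grows.

Finally, calibrate in pineapple, expecting methanethiol to be about 70 to 100 times less responsive than the others. Take 3σ/S for detection and 10σ/S for quantitation, where σ is the standard deviation of your lowest standard's response and S is the slope. Back up results below 5 µg/kg with spikes.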